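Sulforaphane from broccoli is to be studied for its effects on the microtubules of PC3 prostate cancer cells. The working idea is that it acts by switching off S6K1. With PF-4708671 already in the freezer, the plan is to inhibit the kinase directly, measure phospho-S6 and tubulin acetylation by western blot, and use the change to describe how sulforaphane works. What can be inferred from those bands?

Start with what produces each band. Phospho-S6 reflects S6K1's catalytic output, whereas phospho-Thr389 reflects a modification of the kinase itself.

Low output can accompany either state of that site. Sulforaphane in mouse embryonic fibroblasts gives less phospho-S6, less phospho-Thr389 and more acetylated tubulin. PF-4708671 in unstressed PC3 cells gives less phospho-S6, more phospho-Thr389 and less acetylated tubulin. It follows that phospho-S6 cannot predict the direction of acetylation. And since the drug alters output and modification at once, it cannot separate catalysis from the protein's other functions.

Those two patterns come from different cells, so the test must hold the cells constant. Try sulforaphane on PC3 first, then run both compounds in parallel with matched controls, taking 10 µM inhibitor for 3 hours as an adjustable starting point. For each treatment, calculate:

R = (acetylated ÷ total tubulin, treated) ÷ (acetylated ÷ total tubulin, control).

Expect R below 1 for the inhibitor. If sulforaphane gives R above 1 while both reduce phospho-S6, the inhibitor is no mimic. Base your account of sulforaphane on cells that actually received it.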